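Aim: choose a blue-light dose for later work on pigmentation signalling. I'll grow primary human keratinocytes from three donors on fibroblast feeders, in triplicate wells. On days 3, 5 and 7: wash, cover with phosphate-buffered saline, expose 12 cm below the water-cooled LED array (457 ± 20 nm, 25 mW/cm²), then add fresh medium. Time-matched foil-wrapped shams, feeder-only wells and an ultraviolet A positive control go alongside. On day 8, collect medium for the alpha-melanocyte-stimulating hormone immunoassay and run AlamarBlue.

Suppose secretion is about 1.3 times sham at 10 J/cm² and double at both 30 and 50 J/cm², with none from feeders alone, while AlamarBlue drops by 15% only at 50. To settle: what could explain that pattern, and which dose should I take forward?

Stray ultraviolet deserves consideration, because it also induces alpha-MSH. However, 400 nm lies nearly 60 nm below this LED's peak, where emission is very weak. Even a generous rough allowance of 0.5% gives only 0.15 J/cm² of long-wave ultraviolet A at the 30 J/cm² setting, well below the several J/cm² normally used to provoke responses.

Injury could also release peptide, but secretion has already doubled at 30 J/cm² without any AlamarBlue decline. Feeders contribute to that signal and could dilute a small keratinocyte loss, although they are unlikely to hide substantial killing by day 8. Water cooling limits heating, and the shams account for time in saline.

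The likeliest explanation is dose-dependent stimulation of keratinocyte pro-opiomelanocortin production or processing, plausibly through flavin-generated oxidants or opsin signalling, which this experiment cannot distinguish. The response levels off near 30 J/cm², with mild metabolic stress or reduced cell number at 50. Output per cell might be slightly higher there, but total secretion gains nothing. The dose to take forward is 30 J/cm² per exposure, delivered over 20 minutes on the same three-exposure schedule, since it is the lowest tested dose giving the full response without detectable toxicity.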